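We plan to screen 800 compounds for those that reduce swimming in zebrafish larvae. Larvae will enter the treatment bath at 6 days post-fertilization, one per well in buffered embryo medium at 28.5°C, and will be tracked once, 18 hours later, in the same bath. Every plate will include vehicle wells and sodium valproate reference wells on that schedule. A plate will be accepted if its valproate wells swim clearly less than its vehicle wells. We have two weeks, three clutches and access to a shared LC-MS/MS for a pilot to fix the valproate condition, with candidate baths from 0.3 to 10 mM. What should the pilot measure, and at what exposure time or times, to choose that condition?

The valproate wells have one job, which is to show that a plate can reveal reduced swimming after 18 hours in the bath. The pilot therefore needs to find a concentration that does this reliably on the screen's own schedule.

Uptake could be slow, since valproate is mostly ionised in buffered medium, and internal levels may differ greatly from the bath. That makes the LC-MS/MS tempting. However, plates will be accepted on behaviour, and no tissue concentration would rescue a bath that fails to reduce swimming or disqualify one that works. Similarly, an earlier effect might peak or fade, but the screen will never observe it, so a time course would not change the choice.

Time of day affects activity, but matching the screen's dosing and tracking times, with vehicle on the same plate, handles that. A large pH shift is unlikely with the sodium salt in buffered medium. Clutches may differ in sensitivity, and the three available let me see whether a condition holds across them.

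The more serious risk is that dead or dying larvae also swim less. Eighteen hours near 10 mM could produce an impressive reduction through toxicity, which would say little about detecting reduced movement in viable animals. Tracking alone cannot separate those outcomes. At the low end, a real but small effect could cause good plates to fail because only a few wells carry the reference.

I would run vehicle and 0.3, 1, 2, 3, 5 and 10 mM valproate in each clutch, starting at 6 days, and measure distance swum once, at 18 hours, under the exact screening conditions. Immediately afterwards, I would check viability by heartbeat, appearance and touch response. I would choose the lowest concentration that leaves larvae healthy and separates clearly from vehicle in all three clutches, judged with the number of reference wells a screening plate will actually have. I would leave the LC-MS/MS unbooked. I am confident this design answers the question, although the winning concentration remains to be measured.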